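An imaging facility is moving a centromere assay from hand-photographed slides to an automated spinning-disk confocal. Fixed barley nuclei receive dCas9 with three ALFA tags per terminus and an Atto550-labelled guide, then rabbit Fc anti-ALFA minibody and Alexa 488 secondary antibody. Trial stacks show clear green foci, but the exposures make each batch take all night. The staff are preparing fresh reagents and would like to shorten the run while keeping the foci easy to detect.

**Question 1. Which reagent change should come first, and why?**

Rebuild the protein with six ALFA tags at each terminus. Whatever microscope collects the light, the tags determine how much antibody each bound complex can recruit. With these two detection layers, output climbs nearly in step with copy number from three to twelve. The new protein should therefore be about twice as bright, potentially allowing about half the green exposure. Raising laser power instead would speed bleaching without adding any dye to the target.

**Question 2. Would spacing the tags out, or adding still more, work better?**

Neither is a good bet. Short linkers yield no measurable gain, and twelve tags per terminus produce weaker labelling and more background, possibly by impairing dCas9. Sharing tags between the ends helps only slightly compared with doubling their number. Use six tags, dCas9, six tags and a histidine tag, in that order, with five-residue glycine-serine linkers between ALFA copies. This is the best established layout, although longer linkers and totals between twelve and twenty-four remain untested.

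**Question 3. How should the staff stain and verify the replacement?**

1. Bind old and new complexes at equal protein concentrations, then wash, post-fix and block. Include no-guide controls for titrating the antibodies.
2. Apply minibody at 1:500 in 1% BSA/PBS for one hour at 37°C in a humid chamber.
3. Wash in PBS three times for five minutes.
4. Apply secondary at 1:100 for one hour at 37°C, wash, dehydrate, air-dry and mount with DAPI.
5. Acquire stacks at identical settings, and check that green and red foci overlap.
6. For 25 to 50 nuclei per protein, calculate (green foci − green background) / (red foci − red background), taking background within the nucleus but outside foci.
7. Examine absolute intensities and background too, since the ratio can mask weak binding.

The expected gain comes from a single abundant plant repeat, so shorten exposures only after confirming it on this instrument.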